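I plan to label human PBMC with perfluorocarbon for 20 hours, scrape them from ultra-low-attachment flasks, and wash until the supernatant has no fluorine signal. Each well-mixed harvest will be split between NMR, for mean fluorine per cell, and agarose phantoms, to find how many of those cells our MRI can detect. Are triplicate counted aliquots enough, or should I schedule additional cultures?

Free emulsion is the usual worry, but your washing endpoint deals with it.

A subtler issue is that you measure after a harvest. Whenever some members of a mixture are collected less readily, the remainder misrepresents the original. Indeed, overnight perfluorocarbon labeling can reduce the measured CD11b+CD14+ monocyte fraction roughly 8- to 17-fold despite scraping and good viability, possibly through adherence or CD14 internalization.

To mislead you, though, that change needs a claim about monocytes or the starting culture. Your claim concerns the harvested suspension. Any cell left on the plastic is absent from both the NMR tube and the phantom, and a cell with dim CD14 still contributes its fluorine to both.

Go ahead with triplicate aliquots to estimate each harvest's measurement error. Divide total fluorine by cell number, and apply that value to the phantoms made from the same harvest.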